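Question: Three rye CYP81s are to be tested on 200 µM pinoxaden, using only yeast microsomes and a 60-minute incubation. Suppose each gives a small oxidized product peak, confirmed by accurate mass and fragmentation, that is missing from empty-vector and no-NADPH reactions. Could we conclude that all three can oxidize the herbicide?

Best answer: Relying on one assay format can mislead, because conditions that expose turnover of one compound may hide turnover of another. Yeast microsomes can miss pinoxaden oxidation that day-long cultures reveal, just as cultures can miss nicosulfuron oxidation that microsomes reveal. That is why a negative needs a positive control on the same substrate, or further testing.

For that error to occur, however, there has to be a missing product that someone reads as inactivity. In your scenario every enzyme gives product. Its formation requires both the introduced P450 and NADPH, and its identity is supported by the spectra. An assay's tendency to overlook activity cannot account for such a peak.

So yes, report that all three oxidize pinoxaden in yeast microsomes, and show the controls and spectra. You need no whole-cell follow-up for that claim.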